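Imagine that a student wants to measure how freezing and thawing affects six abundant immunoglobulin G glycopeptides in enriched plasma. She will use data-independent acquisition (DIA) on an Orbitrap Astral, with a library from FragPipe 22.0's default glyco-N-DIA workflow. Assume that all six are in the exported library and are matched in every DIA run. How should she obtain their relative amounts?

**When does a library of this kind give a misleading picture?**

It misleads when its matches are read as a full inventory. The workflow omits nearly half of the plasma glycopeptide identifications during library construction, and omitted species cannot be matched afterward. A project aiming for maximum coverage should search narrow-window DIA directly in Byonic, with precursors calculated from MS1.

**Can that omission affect these six measurements?**

No, it cannot. Every target is in the exported library and is detected in every run. Whatever removes other glycopeptides has spared the ones she needs, and the library quantifies the abundant glycopeptides it matches reproducibly. A longer identification list would add nothing to her question.

**What should she do next?**

She should extract the six targets' peak areas with the default library, review the integration, and normalize in the usual way. She should then compare the freeze-thaw conditions across replicates and report the changes for those six glycopeptides.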